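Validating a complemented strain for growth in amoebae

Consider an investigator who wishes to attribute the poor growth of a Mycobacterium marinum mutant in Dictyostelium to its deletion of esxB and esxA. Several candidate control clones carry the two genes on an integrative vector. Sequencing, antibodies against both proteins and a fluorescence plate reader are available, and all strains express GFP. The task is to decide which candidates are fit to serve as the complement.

Acceptance should rest on growth in the host. It is tempting to demand an EsxA band first, but a complement can grow roughly like wild type in amoebae while showing no EsxA on broth blots that readily detect it in wild type. The cause is unresolved, and the evidence is too narrow to say how common this is. Each candidate must therefore be tested.

First, verify the genotype, the insert sequence and normal growth in broth. Retain every clone that passes.

Second, probe lysates and culture filtrates for both proteins, with wild type and the deletion parent on the same blot. A long exposure may reveal a trace of EsxB in the lysate, which is only indirect evidence of EsxA. These results describe expression and are reported apart from rescue.

Third, and most important, infect amoebae with the candidates and both reference strains in parallel, verifying similar initial loads. Because bacteria outside cells contribute signal, wash them away and restrain their growth with 5 µg/mL streptomycin plus 5 U/mL penicillin. Record fluorescence for 72 hours at 25°C and divide each reading by its starting value. Compare these fold changes across independent experiments.

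Fourth, investigate intermediate or mutant-like growth, for which low expression is one possible cause. Re-examine the construct and assess the envelope lipid PDIM by thin-layer chromatography. Hemolysis cannot replace this test, since M. marinum lacking PDIM remains about normally hemolytic yet grows to an intermediate level in amoebae. If both checks are satisfactory, try a different clone or construct.

Restored growth does not demonstrate normal secretion or membrane damage, which need their own measurements if the conclusions involve them. For growth in Dictyostelium, accept any genetically correct clone that reproducibly exceeds the mutant and approaches wild type, with or without a band.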